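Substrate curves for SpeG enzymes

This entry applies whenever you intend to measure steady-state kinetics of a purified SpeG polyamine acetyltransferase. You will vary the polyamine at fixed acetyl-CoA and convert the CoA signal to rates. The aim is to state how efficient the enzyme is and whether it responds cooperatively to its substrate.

1. Store one portion with 4 mM test polyamine and another without. Pre-incubation begins in storage, so the control must be set aside now.
2. For tag-cleaved, reductant-free Staphylococcus aureus enzyme, combine pre-incubation with 0.01% Triton X-100 in the enzyme buffer, 22 °C, 1 mM final acetyl-CoA and about 1 nM monomer for spermine or 2.5 nM for spermidine. Apparent efficiency is over a thousandfold higher, and cooperativity lower, than with untreated enzyme added last at 37 °C without detergent. Keep every change, because their separate contributions are unresolved.
3. Mix enzyme with polyamine, counting carryover, and start with acetyl-CoA. This lets the enzyme meet polyamine before turnover begins.
4. Check linearity over the five-minute reaction, because low polyamine can become depleted. If the trace bends, first try less enzyme or time.
5. Compare Hill and Michaelis–Menten fits, because curve shape can depend on protocol.
6. With any SpeG, assay both portions identically before crediting or dropping pre-incubation. A benefit is also reported in Bacillus thuringiensis, but is unconfirmed for other homologs and tagged proteins.
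7. Report conditions and addition order with every constant, so that readers can interpret it.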